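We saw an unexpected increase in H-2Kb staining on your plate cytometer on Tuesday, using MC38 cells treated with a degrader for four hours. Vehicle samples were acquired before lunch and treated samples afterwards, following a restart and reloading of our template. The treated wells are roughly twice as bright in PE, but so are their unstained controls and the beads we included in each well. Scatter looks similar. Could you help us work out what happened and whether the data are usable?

This looks like an acquisition change, most likely a different PE voltage or gain loaded with the template after the restart. The degrader can't explain a matching doubling in beads and unstained cells, and scatter has separate detector settings.

Compare the PE voltage or gain and compensation in one morning and one afternoon FCS file, using the file metadata rather than the template. Check that both use the same parameter, area or height. If only compensation differs, reapply the correct matrix to the raw data. If everything matches, send us the files so we can check the QC and laser records. Shifts in other channels on the same laser would point to laser output or timing.

The data may be usable as a preliminary result. Provided the beads are fluorescent in PE and everything is within the linear range, divide each well's cell median by its bead median, then subtract the similarly normalized unstained value. From your description, little or no treatment effect will remain.

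For a figure, repeat it, because treatment and acquisition session are completely confounded. Interleave vehicle and treated wells, keep the beads, and rerun a reference well after any restart.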